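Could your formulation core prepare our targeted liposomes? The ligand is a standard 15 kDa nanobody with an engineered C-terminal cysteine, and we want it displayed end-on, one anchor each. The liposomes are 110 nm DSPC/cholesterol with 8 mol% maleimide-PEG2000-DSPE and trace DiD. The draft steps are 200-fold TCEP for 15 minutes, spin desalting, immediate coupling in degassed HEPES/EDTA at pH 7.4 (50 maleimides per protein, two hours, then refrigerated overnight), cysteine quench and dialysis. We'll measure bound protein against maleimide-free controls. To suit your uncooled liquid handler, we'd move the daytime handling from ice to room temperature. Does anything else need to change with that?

The bound-protein measurement will tell me how much nanobody stays with the liposomes because maleimide is present. The goal is more specific: a folded nanobody attached once, through its tail. To get from one to the other, I need the engineered cysteine to be the only thiol available during coupling, and temperature could affect that.

A standard nanobody also has two framework cysteines, normally joined in a buried disulfide. Their protection depends on the domain staying closed. On ice, a short TCEP treatment should mostly reach the exposed tail. At room temperature, transient opening and reduction both become more likely, and a 200-fold excess leaves plenty of reagent to exploit that. Desalting removes TCEP, but degassed buffer with EDTA then helps preserve any internal thiols, including those that never oxidized during expression. These would spend two warm hours beside excess maleimide. Once the tail is anchored, the high local concentration on an 8 mol% surface could trap a briefly opened domain with a second, effectively permanent attachment.

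A particularly stable nanobody might escape this, so it is only a risk. However, the planned control would not reveal it. A misfolded protein with three anchors counts as maleimide-dependent binding just as a correctly displayed one does, and the yield could look excellent.

The other effects of warming worry me less. DSPC melts near 55 °C, and with cholesterol the bilayer should remain ordered and retain DiD at room temperature. Maleimide hydrolysis will speed up, but two hours at pH 7.4 should leave most of a fiftyfold excess intact. Reoxidation of the tail is already limited by degassing, EDTA and immediate coupling.

Validating a warm process would require attachment-site analysis and a binding assay, which is considerable work to avoid a few hours with an ice bucket. I would keep reduction, desalting and coupling cold through the cysteine quench, doing those steps by hand off the liquid handler, and leave the rest of the draft as written.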